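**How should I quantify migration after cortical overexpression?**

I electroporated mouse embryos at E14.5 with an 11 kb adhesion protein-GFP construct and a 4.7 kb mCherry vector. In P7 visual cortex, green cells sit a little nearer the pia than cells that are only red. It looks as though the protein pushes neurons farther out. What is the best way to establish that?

Repeat with the mCherry vector enlarged to 11 kb, checking on an uncut gel that both preps are similarly supercoiled. Size alone can produce your pattern. Little plasmids apparently travel farther into the tissue and catch earlier-born neurons that settle deeper, whereas big ones favor later-born neurons destined for the top. Dilution predicts the opposite, and equalizing copies won't cure it.

The supporting data are sparse, so also try your original mCherry with an inert 11 kb GFP plasmid. If a similar within-brain offset appears, you cannot credit your protein.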